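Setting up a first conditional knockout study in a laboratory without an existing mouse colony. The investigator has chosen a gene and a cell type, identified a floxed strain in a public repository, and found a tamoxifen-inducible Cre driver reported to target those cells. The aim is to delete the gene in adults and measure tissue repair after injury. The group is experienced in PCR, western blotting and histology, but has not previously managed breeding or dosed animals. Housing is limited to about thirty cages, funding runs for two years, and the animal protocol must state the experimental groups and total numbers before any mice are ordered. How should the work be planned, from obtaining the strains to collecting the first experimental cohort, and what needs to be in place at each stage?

Work backwards from the final cohort, allowing about a year to reach it.

1. Before ordering, confirm driver specificity, genetic backgrounds, transfer agreements and that the two loci are unlinked. Ask how Cre-negative flox/flox mice compare with wild types. Most floxed alleles are fine, but an insertion can disrupt the gene, leaving controls already deficient. Arrange dosing, injury and colony training with the veterinarian.

2. Write the protocol around tamoxifen-treated flox/flox Cre-positive mice and Cre-negative littermates, plus smaller Cre-only and vehicle groups. Twelve per group per time point detects about 1.2 standard deviations at 80% power. Include both sexes, pilots, allele checks, breeders, surplus genotypes, analgesia and humane endpoints.

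3. Order two or three pairs per strain, allowing three to six months for cryorecovery and quarantine. Establish genotyping meanwhile. If the allele is unvalidated, sequence its insertion junctions, intercross hets, and compare flox/flox and wild-type littermates for health and protein, in injured tissue if injury induces it. Switch alleles if expression is largely lost.

4. Cross Cre to flox, then Cre-positive hets to flox/flox, allowing three months per generation. Finally, mate Cre-positive flox/flox to Cre-negative flox/flox, so half the pups are experimental. Allocate ten cages to breeding and twenty to holding and experiments.

5. Pilot tamoxifen at 75 mg/kg intraperitoneally in corn oil for five days, monitoring weight and following hazardous bedding rules. Confirm deletion in the target cells and check uninduced mice for leakiness. Practise the injury on wild-type mice during breeding.

6. Induce at eight weeks, allow two to three weeks of washout, then injure in balanced batches and score blind. House vehicle mice separately, because tamoxifen transfers between cagemates.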